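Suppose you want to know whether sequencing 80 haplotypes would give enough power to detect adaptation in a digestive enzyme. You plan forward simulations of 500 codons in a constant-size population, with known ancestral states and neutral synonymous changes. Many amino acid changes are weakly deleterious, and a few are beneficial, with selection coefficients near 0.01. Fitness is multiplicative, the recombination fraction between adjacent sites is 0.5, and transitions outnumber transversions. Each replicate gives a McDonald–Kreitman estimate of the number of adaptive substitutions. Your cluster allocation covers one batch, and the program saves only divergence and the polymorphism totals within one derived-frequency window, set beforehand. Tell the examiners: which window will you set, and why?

The estimate subtracts from nonsynonymous divergence the amount expected without adaptation, using the ratio of nonsynonymous to synonymous polymorphism. I need a window in which that ratio mostly reflects neutral variation, with enough counts to be usable from only 500 codons.

Weakly deleterious variants are concentrated at low frequencies and seldom fix. Including them inflates the subtraction and hides adaptation, so a lower cutoff is necessary. Raising it is costly, though, because neutral counts fall inversely with frequency. Starting at one half instead of one fifth would discard more than half the remaining synonymous variants. If synonymous diversity were one percent, I would expect only about six above one fifth, so a narrow high window would often leave a zero denominator.

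The usual objections to high frequencies mostly do not apply. Ancestral states are known, so rare variants cannot be misread as nearly fixed ones. Free recombination with multiplicative fitness makes hitchhiking negligible, and constant size removes demographic distortion. Transition bias changes the supply of synonymous and nonsynonymous mutations, but it affects polymorphism and divergence alike and should largely cancel unless divergence saturates.

The beneficial alleles themselves still matter, because they are sampled on their way to fixation. Relative to neutral variants, they become more common toward the top of the spectrum, where they are wrongly counted as neutral background. Under strong selection, counts of 73 to 79 would hold up to about two fifths of the beneficial polymorphisms above my lower cutoff, but only about six percent of the synonymous ones. That bias should be small in a large population, but trimming it costs very little.

I will set the window at derived frequencies of 0.20 to 0.90, meaning 16 through 72 copies among 80 haplotypes. As a precaution, I will count replicates with undefined estimates as failures to detect, since dropping them would flatter the power. I am fairly confident in this compromise, less so in its exact boundaries, and expect residual deleterious variants to leave the estimate somewhat conservative.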